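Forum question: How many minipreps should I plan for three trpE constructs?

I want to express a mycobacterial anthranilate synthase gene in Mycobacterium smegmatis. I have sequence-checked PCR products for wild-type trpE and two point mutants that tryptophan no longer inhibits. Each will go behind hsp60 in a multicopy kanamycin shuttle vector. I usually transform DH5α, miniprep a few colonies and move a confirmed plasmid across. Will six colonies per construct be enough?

Best answer: Six may do for the wild type, but DH5α may give you no correct mutant clones however many you pick. Put those ligations straight into M. smegmatis.

The hsp60 promoter works in E. coli, where uninhibited TrpE could drain chorismate or make excess anthranilate. Neither LB nor the lack of its partner subunit guarantees protection.

Have electrocompetent mycobacteria ready, and clone directionally to limit empty vector. Desalt each mutant ligation into water and electroporate most of it, starting at 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette. Ligations transform poorly, so plate the entire recovery on 25 µg/mL kanamycin and wait three to five days.

Screen by PCR across a vector-insert junction. Then digest and sequence amplicons covering the promoter and whole insert, since returning the plasmid to E. coli would revive the problem.

The evidence is thin, toxicity is unproven, and the workaround is extrapolated from BCG. You can check by giving DH5α a little of each ligation. Getting only wild-type clones suggests selection against the mutants.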